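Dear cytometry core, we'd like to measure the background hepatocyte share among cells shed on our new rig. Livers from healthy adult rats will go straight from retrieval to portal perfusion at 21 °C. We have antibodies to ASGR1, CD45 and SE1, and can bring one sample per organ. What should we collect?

Thanks for the details. With cells washing out over time, we always ask whether an early portion could miss some that are destroyed or released late. One or the other may explain why livers after long cold storage look deceptively healthy in their first effluent, and have to be graded from perfusate pooled over the whole recirculation.

That problem takes severe storage injury, and your organs won't be stored at all. Fresh rat livers give about the same tiny hepatocyte share, near one cell in a thousand, in either fraction.

Simply bring the first 100 ml, promptly enough for us to pellet it at 200 g and stain within an hour. We'll gate whole nucleated cells, most of which will be leukocytes, and report the percentage carrying ASGR1 without CD45 or SE1.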